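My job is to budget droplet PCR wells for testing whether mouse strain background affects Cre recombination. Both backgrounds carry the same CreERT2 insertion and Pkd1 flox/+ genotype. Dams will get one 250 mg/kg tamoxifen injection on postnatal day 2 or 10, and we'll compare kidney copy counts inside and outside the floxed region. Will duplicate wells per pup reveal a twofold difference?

Transgene position would be the standard objection, but the insertion is shared.

I am, though, assigning equal measuring effort to two ages as if they'd yield similar signals. Replication depends on signal size, and an induction's yield can change during development in ways that weight doesn't predict.

Measured kidney Pkd1 deletion is such a case, for reasons unknown: nearly a third on day 2, but only around 1%, loosely estimated, on day 10. A doubling from 1% to 2% would shift my ratio by 0.005, amid scatter of 0.02–0.03. I'd call the strains alike without having been able to tell them apart.

So I can't promise that duplicates will do. I'll first budget a Pkd1 pilot for each day and strain, using several litters and uninduced controls. Both ages need a calibrated recombined-junction assay, because leftover excision circles can make the ratio understate deletion. For day 10 I'll assume at most 1%, or about 170 deleted copies per 100 ng, and reserve enough wells to count 100 positives per pup. That should bring counting error to about 10%.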